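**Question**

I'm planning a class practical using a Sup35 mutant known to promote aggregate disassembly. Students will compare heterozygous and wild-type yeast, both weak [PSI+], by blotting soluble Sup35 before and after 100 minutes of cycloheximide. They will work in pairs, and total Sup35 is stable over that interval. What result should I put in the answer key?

**Best answer**

Most people would worry about degradation, but your stable total rules that out.

I'd think about where released material goes next, because a pool that is being drained under-reports what enters it. Microglia treated with amyloid beta can show deceptively little of the cytochrome c their mitochondria release, probably because vesicles carry it off. In your cells, the aggregates themselves take the monomer back. A key promising a brighter band could have students reporting failure when the mutant worked.

Cycloheximide leaves that recapture running. Write that soluble Sup35 falls in wild type, while the mutant should fall less and may just stay flat. Pool at least five cultures' results per strain, and have students compare the two after/before ratios with each other instead of with 1. Add a tube containing cycloheximide plus 3 mM guanidine hydrochloride to inhibit Hsp104, and accept enhanced disassembly only if the mutant's fall reappears there.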